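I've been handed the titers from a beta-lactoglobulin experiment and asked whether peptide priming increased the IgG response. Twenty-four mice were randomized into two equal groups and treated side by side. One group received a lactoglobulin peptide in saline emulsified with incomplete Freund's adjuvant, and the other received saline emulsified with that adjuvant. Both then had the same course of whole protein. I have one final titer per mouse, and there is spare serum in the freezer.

What did the comparison mice actually get? That matters when the baseline is an unrelated peptide, which can itself reduce later titers around threefold and make useless priming look effective. The evidence for that is slim, but neither a homology search nor a quiet pilot excludes it, and it takes an adjuvant-only group to find out.

Here the comparison mice got saline in adjuvant. They already are the adjuvant-only group, and there is no control peptide that could have lowered their response. The ordinary two-group analysis answers the question.

I'll start by converting each titer to log10 and plotting the individual mice, looking for entry errors and values at the assay's limits.

Next I'll subtract the adjuvant-only mean, A, from the peptide mean, T. Welch's t test and its 95% confidence interval will do for that single contrast. The fold change is 10^(T − A), and I'll transform both ends of the interval the same way.

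If the fold-change interval lies wholly above one, I'll report that the peptide increased the response over adjuvant alone. If it lies wholly below one, the peptide reduced it. A narrow interval around one argues against a useful effect, while a broad one leaves the question open.

Should a larger experiment be needed, roughly 16s²/d² mice per group gives 80% power, with s the standard deviation of the log titers and d the smallest log difference we care about.

I'll also suggest testing the spare serum against the priming peptide and those overlapping it, because priming can change which parts of the protein are recognized without moving the overall titer. That would add detail, but the main answer needn't wait for it. I can go ahead with the two groups I have.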